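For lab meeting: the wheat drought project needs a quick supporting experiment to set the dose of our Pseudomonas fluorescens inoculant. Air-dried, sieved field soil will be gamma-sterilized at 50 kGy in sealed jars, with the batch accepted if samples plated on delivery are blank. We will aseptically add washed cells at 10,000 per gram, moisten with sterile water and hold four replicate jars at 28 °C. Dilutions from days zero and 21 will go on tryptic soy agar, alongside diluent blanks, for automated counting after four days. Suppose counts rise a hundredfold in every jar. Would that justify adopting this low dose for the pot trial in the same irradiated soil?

Your hundredfold rise would mean about a million colony-forming units per gram, and it supports the dose only if those colonies are your Pseudomonas. Washing the cells limits nutrient carryover, diluent blanks cover contamination of the plating reagents, and the change is far beyond counting error. Irradiation releases nutrients and removes competitors, which would undermine extrapolation to the field, but your pots use the same soil.

The weaker point is treating blank plates on delivery as proof that nothing else can grow. A dose of 50 kGy often does sterilize soil, but dryness protects cells against radiation, and field soil contains spores and other resistant organisms. Plating samples only a small amount, and injured survivors may not form colonies straight away. Once moistened and held at 28 °C, they have three weeks to repair and multiply. Even one survivor per gram needs only twenty doublings, about one a day, to supply your whole final count.

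Your inoculant could therefore decline while the total rose. Tryptic soy agar would grow many of those survivors, and an automated counter would score them alongside Pseudomonas. Agreement among four jars would not help, because they share a soil batch, and the diluent blanks contain no soil. Growth of your strain is quite plausible, but this design gives the same result either way.

I would not adopt the dose on those counts alone, because regrowth of soil survivors remains a real risk. Run uninoculated jars, moistened and incubated identically, and confirm that representative day-21 colonies from the inoculated jars are your strain, for example by strain-specific PCR. If the controls stay blank and your strain accounts for the rise, take the low dose into the pot trial.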